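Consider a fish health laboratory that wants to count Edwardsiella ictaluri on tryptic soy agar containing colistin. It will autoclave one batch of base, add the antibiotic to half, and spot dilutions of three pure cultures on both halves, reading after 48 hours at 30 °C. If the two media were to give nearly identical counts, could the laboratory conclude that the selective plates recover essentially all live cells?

The test and its standard are made from the same base, so any loss caused by that base is invisible in their ratio. Such losses are easy to miss when they affect only scattered cells. Heavy growth can detoxify a medium and look healthy, while the individuals on which a count depends fail on both plates.

Agreement would thus show only that colistin causes little further loss among cells able to grow on this agar. Calling that complete recovery could build an undercount into every later report. There is a specific reason for doubt: on ordinary brain-heart infusion agar, E. ictaluri can yield patches in place of countable colonies, and bovine liver catalase at 100 U/mL restores them. Peroxide is probably the cause. Whether tryptic soy agar behaves similarly has to be checked.

The laboratory should prepare four media, with and without colistin, each with and without catalase. Add fresh, filter-sterilized enzyme to 100 U/mL after cooling to 45–50 °C, and spot the same tenfold series on all four. Sound plates should show separate colonies that decline about tenfold per step. If all four agree in this way, the enzyme can be left out. If it raises counts or resolves patches, include it in all counting plates, and report selective recovery relative to nonselective catalase agar.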